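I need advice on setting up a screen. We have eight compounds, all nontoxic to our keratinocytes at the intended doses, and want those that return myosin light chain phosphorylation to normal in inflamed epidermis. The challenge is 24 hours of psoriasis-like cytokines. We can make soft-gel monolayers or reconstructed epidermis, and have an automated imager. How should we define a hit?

Cell death masquerading as drug action is the usual worry, but your doses are nontoxic.

Think instead about "return to normal", which assumes that you know which way the disease moves the signal. A simplified culture can get that wrong if the signal occupies different structures there, and a screen then rewards the wrong correction.

Monolayers pull against matrix, whereas upper epidermal cells depend on junctions. Possibly for that reason, these cytokines increase phospho-myosin in monolayers, even on soft gels, and decrease it in stratified tissue. A gel screen would favour compounds that suppress something your tissue is already losing.

With only eight, screen in reconstructed epidermis. Include untreated and cytokine-only controls to confirm the fall in your line, as the evidence is narrow. Define a hit as recovery of phospho-Ser19 and phospho-Thr18/Ser19 intensity towards untreated levels, with continuous diphosphorylated outlines in the spinous and granular layers. Score junctions and YAP separately. They are disturbed alike in both models, and a compound can improve them without significantly changing diphosphorylated myosin.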